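In low-biomass 16S amplicon sequencing, absence from a blank does not show that a taxon is real. Minor contaminants appear sporadically: split one blank extract into five PCRs, and expect most species to turn up in only one. Subtracting the taxa found in controls therefore leaves many false positives, even with several control replicates.

The scatter arises before or during amplicon PCR, not in indexing or sequencing. Possibly, contaminant molecules are so scarce that chance decides which get pipetted. Random amplification could also produce it.

A few dominant contaminants often, but not always, reach every reaction. First split a blank before PCR (five replicates work) and check whether the replicates share one. Splitting afterward hides the scatter.

If they share one, use it as a yardstick. Remove tiny clusters (under 50 reads is workable) and list the top five contaminants in each of the run's extraction controls. In each sample, find the most abundant of these and call its abundance there C.

- Accept taxa above C, even if they appear at low abundance in controls.
- Report taxa from 0.2 × C to C as likely, and only if absent from all blanks. Sporadic contaminants occasionally reach 0.8 × C.
- Omit taxa below 0.2 × C, even if absent from blanks.

This passes far fewer contaminants than control subtraction, but loses some real taxa below about ten 16S copies per PCR. In a dilute mock community, on limited evidence, expect a few percent of contaminants to pass instead of a third or more, and to lose about a sixth of true detections. Low-load replicates can still disagree after filtering.

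The factor 0.2 is workable for clustered MiSeq reads, but isn't established across kits, for exact sequence variants or for diverse low-biomass communities. Express each taxon in your blanks relative to its replicate's top contaminant, and put your cutoff where sporadic taxa begin to multiply steeply. Check it on a diluted, staggered mock community, and recheck when reagent lots change. The yardstick cannot resolve a real organism that is itself a dominant contaminant.

If a sample contains no listed contaminant, accept its taxa outright only when measured load, for example by qPCR, is substantial. In respiratory samples, expect irreproducible taxa to dominate below roughly 1,000–10,000 16S copies per sample.

Let your split blanks decide. With a consistent dominant contaminant, judge taxa against it within each sample. Where blanks or samples lack one, measure load. If it is low, run replicate PCRs and trust only reproducible taxa that controls do not explain.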